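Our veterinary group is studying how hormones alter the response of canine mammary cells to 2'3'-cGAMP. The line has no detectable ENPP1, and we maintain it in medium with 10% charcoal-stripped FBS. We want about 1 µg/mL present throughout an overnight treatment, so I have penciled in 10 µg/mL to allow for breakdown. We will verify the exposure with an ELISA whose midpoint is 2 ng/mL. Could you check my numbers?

An overnight reading reflects the dose minus what is lost, chiefly to ENPP1 from serum or cells. Your cells lack it, and charcoal-stripped FBS can lack the activity too, despite retaining most serum protein. Most of the dose should survive, so your allowance would give about ten times the intended exposure.

Add 1 µg/mL once, and dilute both starting and morning samples 1:500. Incubate a cell-free well alongside them. Its morning-to-start ratio should approach one. If it is low, try another serum lot, as this behavior is documented for only one product.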